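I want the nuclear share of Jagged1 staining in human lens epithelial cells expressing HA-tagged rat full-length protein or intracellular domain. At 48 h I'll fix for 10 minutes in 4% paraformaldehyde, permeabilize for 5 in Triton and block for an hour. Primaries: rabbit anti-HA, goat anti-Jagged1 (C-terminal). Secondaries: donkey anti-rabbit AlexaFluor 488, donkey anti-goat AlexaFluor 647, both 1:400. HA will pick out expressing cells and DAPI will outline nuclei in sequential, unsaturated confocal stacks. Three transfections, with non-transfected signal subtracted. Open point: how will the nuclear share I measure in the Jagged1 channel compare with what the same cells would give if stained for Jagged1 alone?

The nuclear share should be about the same as with Jagged1 staining alone, since the HA stain only selects cells and is read in a separate channel.

That could fail if the secondaries cross-reacted. If the anti-goat antibody bound the rabbit primary or the other secondary, HA signal would enter the 647 channel and make the two stains appear to agree. However, rabbit and goat primaries are readily distinguished, and both secondaries are raised in donkey, so neither is a target for the other. A goat anti-rabbit secondary would have caused that problem, but I am not using one. Any trace recognition of rabbit IgG should be small beside the specific signal, and in expressing cells it would mark the same tagged protein. Sequential imaging of the widely separated 488 and 647 dyes also makes bleed-through negligible.

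The straightforward expectation holds. For each construct, double staining should give essentially the same background-subtracted nuclear share as staining for Jagged1 alone, within normal measurement variation.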